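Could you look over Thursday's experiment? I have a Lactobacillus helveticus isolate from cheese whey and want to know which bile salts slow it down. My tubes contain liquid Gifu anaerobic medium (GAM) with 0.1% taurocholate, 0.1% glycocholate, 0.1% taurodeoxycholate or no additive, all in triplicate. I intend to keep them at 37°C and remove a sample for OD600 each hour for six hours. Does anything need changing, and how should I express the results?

Run it as written. The additive that can gradually set GAM solid and prevent sampling is glycodeoxycholate at 0.1%, and none of your tubes contains it. Taurodeoxycholate shares its core but remains workable at 0.1%, as do your other two salts, so you have no reason to reduce any dose.

Inoculate the tubes equally and mix before each withdrawal. Subtract the matching sterile blank from every reading, divide each treated value by the additive-free value for that hour, and multiply by 100. Plot these percentages against time as relative turbidity.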